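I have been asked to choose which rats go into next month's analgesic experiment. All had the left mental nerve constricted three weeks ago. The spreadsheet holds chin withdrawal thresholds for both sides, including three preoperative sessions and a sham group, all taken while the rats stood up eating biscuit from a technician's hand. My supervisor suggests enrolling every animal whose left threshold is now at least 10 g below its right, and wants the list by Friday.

First I need to plot each side against its own baseline, alongside the shams. After constriction, the uninjured side's threshold can roughly double within three weeks while the injured side stays put. A rat going from 16 g on both sides to 16 g left and 32 g right would pass our rule with no hypersensitivity to treat.

Next I'll check the filaments. Training rats to rear and eat continuously exposes the chin, but thresholds then average around 16–32 g. The series must have reached 40 g. If it stopped at 15 g, many baselines are only lower bounds, and I can't recover them now.

For each side I'll calculate log10(current threshold/mean baseline). I'll enrol rats whose left side has fallen beyond the variation among shams. There may be few, since constriction doesn't always produce mechanical hypersensitivity.

Evidence for the drift comes from one laboratory, so our own plots must settle whether it happened here. I'll also ask whether the drug affects appetite, because that could shift thresholds by itself.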